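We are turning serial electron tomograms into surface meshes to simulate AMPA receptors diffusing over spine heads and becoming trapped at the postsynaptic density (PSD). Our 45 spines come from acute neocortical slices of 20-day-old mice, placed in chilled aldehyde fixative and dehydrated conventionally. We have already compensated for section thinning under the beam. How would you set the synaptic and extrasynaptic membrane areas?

Heads in immersion-fixed, conventionally dehydrated slices can be markedly undersized even when their PSDs are full size. This happens before imaging, so your beam compensation misses it. Raw meshes would give the trap too large a share of the surface, and uniform magnification would preserve that error.

Expand each head linearly by 1.22, which raises its surface by 1.49 and its volume by 1.81. Exclude the neck. Then redraw the PSD at its original area, so that extrasynaptic area = 1.49 × measured head surface − measured PSD area.

Reports on this effect conflict, so regard those numbers as tentative and check them. Process slices from the same mice both your way and by immediate high-pressure freezing with freeze-substitution, holding layer, resin and orientation constant. Ordinary thin sections will do, with about 300 random profiles for each treatment. Choose the head-area multiplier that minimizes χ² between the distributions, and use its square root on your meshes. Assess curved PSD lengths apart from heads.

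Look for agreement across spine sizes and animals, then simulate capture on both original and adjusted meshes.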